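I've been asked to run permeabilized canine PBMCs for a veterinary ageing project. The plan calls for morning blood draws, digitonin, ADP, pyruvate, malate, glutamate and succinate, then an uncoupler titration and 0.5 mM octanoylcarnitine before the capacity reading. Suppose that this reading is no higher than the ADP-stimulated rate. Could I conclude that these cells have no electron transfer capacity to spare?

My two readings would differ by two additions, and I'd be crediting only one with any effect. Whenever a supposedly harmless extra comes between measurements, a loss from it can hide a gain from the intended treatment.

The intended treatment here is uncoupling, and the extra is octanoylcarnitine. In human PBMCs that dose can reduce uncoupled flux, by an unknown mechanism. Their spare margin is only around a tenth of capacity, with wide scatter, so a modest loss could erase it. For dogs I have only a suspicion, particularly as the inhibition hasn't been reported in mouse heart or brain. Still, I might announce a missing reserve that my own injection had removed.

I'll pilot octanoylcarnitine against vehicle at the uncoupled plateau, reading close to each injection. After subtracting antimycin-resistant consumption from both readings, I'll calculate the loss as 1 − (flux after/flux before). Real inhibition should exceed the vehicle's loss. Meanwhile, I'll judge the reserve only from chambers without octanoylcarnitine. If the project wants fatty acid oxidation, I'll run a coupled chamber alongside, taking the rise over ADP and 0.1 mM malate after adding octanoylcarnitine and cytochrome c.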